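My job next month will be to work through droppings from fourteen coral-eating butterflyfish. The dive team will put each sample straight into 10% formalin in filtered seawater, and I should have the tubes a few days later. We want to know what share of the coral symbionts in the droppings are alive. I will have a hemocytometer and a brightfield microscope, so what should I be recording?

Symbiodiniaceae preserved this way still reveal whether they were living when the formalin went in: with trypan blue, those that were stay golden-brown, and those already dead go blue. If I only tallied cells, I would lose the very answer we want. I'll ask the team to fix and store healthy and heat-killed controls with the tubes, then give everything five minutes in 0.16% dye. Showing growth would take unfixed material. For each fish, I'll report brown/(brown + blue) as the estimated share alive at fixation.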